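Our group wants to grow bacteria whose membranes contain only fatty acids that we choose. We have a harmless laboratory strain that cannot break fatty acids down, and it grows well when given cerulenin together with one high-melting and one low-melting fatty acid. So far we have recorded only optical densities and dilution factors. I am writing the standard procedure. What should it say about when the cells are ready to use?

Require a GC/MS profile of fatty acid methyl esters at every passage, and define readiness by that profile. Identify native species that are missing from your supplement, set an acceptable limit for them, and keep passaging until they are beneath it. Repeat the analysis on the cells you actually use.

Your present records cannot substitute for this. A dilution factor D applied n times predicts an inherited fraction of D^(-n), making two 1:20 passages look sufficient. Yet that treats synthesis as fully off from the first moment, and cells can grow nicely while still containing their own chains. For Bacillus subtilis, allow five to eight such passages for replacement and adaptation together. This allowance is not well tested across strains or media, so revise it as your profiles accumulate.

The procedure should also require titrating each cerulenin lot, adding it fresh, and pairing every passage with an inhibited culture given no fatty acids. That control must not grow, though it can miss weak synthesis. If it grows, or native peaks plateau, investigate the inhibitor before continuing.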